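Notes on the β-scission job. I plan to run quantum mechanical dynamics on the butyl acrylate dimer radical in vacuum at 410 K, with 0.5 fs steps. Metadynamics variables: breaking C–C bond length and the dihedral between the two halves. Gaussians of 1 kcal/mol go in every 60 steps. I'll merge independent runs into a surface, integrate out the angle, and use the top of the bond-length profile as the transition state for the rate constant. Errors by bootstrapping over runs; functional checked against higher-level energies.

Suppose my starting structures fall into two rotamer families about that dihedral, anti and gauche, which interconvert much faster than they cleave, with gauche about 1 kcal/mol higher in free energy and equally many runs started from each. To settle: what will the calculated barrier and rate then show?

My first question is whether starting half the runs in each family imposes a false 50:50 population. At 410 K, RT is about 0.81 kcal/mol, so a 1 kcal/mol gap between the families gives roughly 77% anti and 23% gauche. Equal starts would matter if runs stayed trapped and I simply pooled their counts. Here the rotamers exchange much faster than they cleave, and I am also biasing that dihedral, so each run should forget its origin. Merging with the bias properly removed, then integrating the Boltzmann weight over the angle, restores the equilibrium populations. Even a true 50:50 weighting would change the rate by only about a factor of two at most.

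Could integrating out the angle hide two different barriers? It would mislead if torsion were a slow part of the reaction, or if the channels peaked at very different bond lengths. Both rotamers break the same bond by the same chemistry, so their transition states should lie at similar distances. With fast exchange, this is the Curtin–Hammett case, and a single profile is appropriate.

The deposition is aggressive, at more than RT every 30 fs, and bootstrapping would miss a lag shared by all runs. That could affect the absolute barrier, but it gives me no particular reason to expect memory of the starting rotamer after many torsional crossings.

I therefore expect one effective barrier and one rate constant, essentially independent of how I divided the starts, with k ≈ 0.77 k(anti) + 0.23 k(gauche). Including gauche lowers the reactant free energy by about 0.2 kcal/mol relative to anti alone, while the barrier top similarly combines both channels. If only anti reacts, the barrier is about 0.2 kcal/mol above the anti-only value, and if both react equally fast, it is unchanged. The anti-started and gauche-started runs should agree within sampling error.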